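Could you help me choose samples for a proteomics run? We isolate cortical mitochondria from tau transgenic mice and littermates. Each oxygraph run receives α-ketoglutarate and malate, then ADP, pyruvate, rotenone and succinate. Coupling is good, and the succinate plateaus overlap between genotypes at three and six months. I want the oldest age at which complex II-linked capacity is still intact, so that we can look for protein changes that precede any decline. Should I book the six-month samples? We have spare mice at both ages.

Hold the booking until you have repeated the succinate measurement with glutamate. Your choice of age depends on those overlapping plateaus, and they may overlap because both genotypes were inhibited.

Earlier substrates still matter after rotenone. Through aspartate aminotransferase, α-ketoglutarate favours formation of oxaloacetate, a potent complex II inhibitor, while glutamate removes it. In brain mitochondria, your starting mixture can cost roughly two fifths of the succinate rate or more and conceal a modest deficit. The evidence is limited and the mechanism is inferred, so check the effect in your own preparations.

1. Prepare fresh mitochondria from both genotypes at both ages, and split each preparation.
2. Start one portion with 10 mM glutamate and 2 mM malate, without α-ketoglutarate. Add 2 mM ADP and 10 mM pyruvate, and record complex I-linked respiration.
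3. Add about 1.5 µM rotenone, then 10 mM succinate, and record the plateau. Titrate to confirm that the doses suffice. Finish with atractyloside for the non-phosphorylating rate.
4. Run another portion with your original substrates. Calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and see whether the genotype gap changes with the background. Do not rescale your old data by one factor, since suppression may differ between genotypes.
5. Confirm the comparison in another glutamate run, adding succinate before rotenone.
6. Compare absolute rates alongside respiratory control ratios, which can stay level when both rates fall. A succinate-specific deficit should spare complex I-linked and complex IV rates and raise the ratio of complex I-linked to complex II-linked respiration. Blaming the enzyme itself requires a direct assay.

Book the six-month samples if the glutamate rates agree closely enough to exclude a deficit you would care about. Otherwise, apply the same test at three months. If both ages show a deficit, you need younger animals.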